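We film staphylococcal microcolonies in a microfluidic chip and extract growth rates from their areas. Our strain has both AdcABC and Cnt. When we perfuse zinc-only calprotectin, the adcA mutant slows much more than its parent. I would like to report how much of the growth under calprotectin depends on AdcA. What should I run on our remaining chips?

Perfuse wild-type calprotectin at several doses, keeping background metals fixed and avoiding excess manganese. Your variant leaves manganese and iron unbound, which appears to impede zinc capture through Cnt, so the mutant's slowdown may vanish with native protein. Divide each strain's growth rate by its protein-free rate to obtain R, then report 1 − R(mutant)/R(parent) per dose. Present your existing movies as a separate metal environment. Support for this effect is still limited, so run both proteins side by side to see how much they differ in your chip.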